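Calcium chloride added to a mild seaweed extract gives a pellet, which gets dried, weighed and entered as alginate. Today's reading explains that other polysaccharides come down too, so the yield can be greatly inflated unless the sugars and ash are measured. What I take from this is that a precipitant collects by solubility, whatever I happen to call the product.

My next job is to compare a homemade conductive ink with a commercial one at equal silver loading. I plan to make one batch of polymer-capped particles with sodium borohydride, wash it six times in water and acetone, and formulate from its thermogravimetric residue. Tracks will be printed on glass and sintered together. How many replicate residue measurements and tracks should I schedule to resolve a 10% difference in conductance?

Before counting replicates, I notice that I too am naming a weight after the part I want. If something else contributes, every repeat will contain the same excess. Acetone is my calcium chloride, and sodium borate from the reductant is my extra polysaccharide. I do have a burning step, but that only disposes of polymer and water. My ink could be short of silver by more than the difference I hope to resolve, and I would blame the particles.

Since borate can reprecipitate through all six washes and then remain in the pan, the plateau tells me only the most silver there could be. The first booking must therefore be for plasma emission spectroscopy. I'll dialyse the batch against water, since I don't want salt in the tracks either, then dry it and digest three weighed portions in nitric acid. Powder mass will be target silver divided by the assayed fraction. I'll set the number of tracks from the scatter in a pilot print of that ink.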